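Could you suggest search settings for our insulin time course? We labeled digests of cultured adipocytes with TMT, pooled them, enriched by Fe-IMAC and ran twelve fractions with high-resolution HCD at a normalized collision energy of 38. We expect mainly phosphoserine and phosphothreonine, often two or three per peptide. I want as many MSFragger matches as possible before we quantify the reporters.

Your collision energy strips off most phosphates, so I would enter phosphate exclusively as labile mass offsets: 0, 79.96633, 159.93266 and 239.89899, restricted to STY. Leave TMT fixed, switch on delta mass localization and give −18.01056 as the fragment remainder.

You may be tempted to allow variable phosphate too, for your multiply modified peptides. However, their stripped fragments already reveal the sequence, and intact-phosphate candidates contribute little. With TMT, offsets alone should beat that hybrid by a few percent, and an ordinary variable modification search by considerably more.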